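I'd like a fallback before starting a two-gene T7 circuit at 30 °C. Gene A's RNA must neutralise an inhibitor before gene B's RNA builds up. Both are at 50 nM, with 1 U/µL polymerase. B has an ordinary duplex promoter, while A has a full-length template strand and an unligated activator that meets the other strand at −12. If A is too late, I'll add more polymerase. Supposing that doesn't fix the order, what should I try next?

Look at how the two promoters are built. When two sites compete for one enzyme and only one has a broken strand, that site may carry a handicap of its own, perhaps because it binds the enzyme less well. Adding enzyme speeds up both, so it is a poor way to change their order.

Here the handicapped gene is A, the very one that you need first. You could spend a lot of polymerase and decide, wrongly, that its activator anneals badly.

At −12 and 30 °C, a non-template nick like A's roughly doubles RNA-driven response times, and the penalty remains across 1–4 U/µL. A template nick performs nearly like an intact promoter.

Rebuild A with a continuous non-template strand and a template strand whose 3′ end lies at −12. Let a new activator, at 50 nM or more, complete the template and pair with an upstream docking arm. Record both genes' half-response times. If A still needs a longer lead, slow B deliberately by nicking its non-template strand at −12.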